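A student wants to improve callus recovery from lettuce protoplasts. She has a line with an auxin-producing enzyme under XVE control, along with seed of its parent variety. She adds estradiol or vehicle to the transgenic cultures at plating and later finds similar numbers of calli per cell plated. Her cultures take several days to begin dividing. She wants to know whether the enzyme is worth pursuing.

1. Why can the usual comparison, induced against vehicle, mislead her?

It assumes that the uninduced gene is silent. Leakage may already promote callus, leaving estradiol little to add.

2. Which comparison should she make?

She should test transgenic against identically handled parent cultures, untreated and at 0, 0.1, 1 and 5 µM estradiol in equal vehicle, using three isolations. An advantage at zero suggests leakage, which RT-qPCR and a second line can check.

3. What else should she vary?

She should also induce just before the first divisions, which can outperform induction at plating.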